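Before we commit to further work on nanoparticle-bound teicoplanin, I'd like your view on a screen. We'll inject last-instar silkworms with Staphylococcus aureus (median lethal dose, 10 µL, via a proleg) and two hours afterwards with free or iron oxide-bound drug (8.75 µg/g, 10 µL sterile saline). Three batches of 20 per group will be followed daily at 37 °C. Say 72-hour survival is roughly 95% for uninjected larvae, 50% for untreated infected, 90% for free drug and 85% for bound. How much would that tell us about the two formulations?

My first thought is that uninjected larvae escape two punctures and 20 µL of fluid, so some deaths elsewhere could come from handling. However, a last-instar silkworm weighs a gram or more, making that volume roughly 2% of body mass at most, and small proleg wounds seal quickly. To explain the untreated mortality, injections would have to kill a large fraction of the larvae. Yet the free-drug group receives both injections and survives at 90%, only five points below uninjected larvae. That limits injection losses to a small share, and any extra harm from the second puncture would work against the treatments. The 95% baseline likewise shows that 37 °C is tolerated over this period.

I next ask whether the screen can rank the formulations. Survival of 90% and 85% means 54 and 51 larvae out of 60, a difference of three animals, with a rough 95% uncertainty of 12 percentage points either way. Both groups are also near the ceiling. If 8.75 µg/g is comfortably above the protective dose, the bound drug could have lost severalfold in potency and still give this result. That limits a claim of equivalence, but leaves the improvement over 30 untreated survivors intact.

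I would conclude that both formulations protect silkworms substantially, raising survival by about 35 to 40 points, and that the bound preparation retains useful activity without marked acute toxicity at this dose. Provided the batches agree, that justifies further work. It shows neither an advantage for binding nor equal potency, so my next step would be a dose series of both formulations, dosed by teicoplanin content, with a particle-only group to check the carrier's contribution.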